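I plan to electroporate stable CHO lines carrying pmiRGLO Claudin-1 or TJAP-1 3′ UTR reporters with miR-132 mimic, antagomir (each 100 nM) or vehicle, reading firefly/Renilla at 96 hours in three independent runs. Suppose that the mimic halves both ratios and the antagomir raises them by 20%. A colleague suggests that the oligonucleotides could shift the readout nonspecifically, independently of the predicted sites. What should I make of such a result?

Let's ask what a nonspecific effect would have to do. Vehicle does not control for loading cells with 100 nM oligonucleotide, which could stress them or alter translation. However, we are dividing firefly by Renilla from the same integrated construct, so cell loss and general suppression largely cancel. The two luciferases have different promoters, so cancellation is imperfect, but we would need a twofold differential shift with the mimic and an opposite shift with the antagomir. Their chemistries differ, so that is possible, but it is less likely than miR-132 gain and loss. The asymmetry also fits, because an antagomir can only relieve whatever repression endogenous miR-132 provides.

We should separately consider sequence-specific action outside the predicted sites. Both reporters share a backbone, so miR-132 could affect both through a shared sequence or a factor regulating one promoter, and 96 hours allows time for indirect effects. Opposite responses would not exclude this. Still, it requires an additional, fairly strong interaction, whereas halving is an ordinary effect for a mimic acting on a functional UTR site.

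We should therefore read the result as good evidence that miR-132 represses both reporters, most likely through their UTRs, with the 20% rise providing weaker support for endogenous repression. General oligonucleotide toxicity is an unlikely explanation, particularly if raw Renilla stays steady. Before claiming that the predicted sites are responsible, we should show that seed-mutant reporters lose the response, with empty pmiRGLO and chemistry-matched control oligonucleotides alongside.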